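Skimming the marker counts, I would have said that a week of purmorphamine is enough to turn stem cells into midbrain progenitors, since FOXA2, LMX1A and OTX2 all become widespread. But stopping then can leave few cells with the midbrain marker EN1. Longer treatment raises it, for unknown reasons, without shifting the other counts.

Stored algae would have fooled me as well. Their dark-adapted fluorescence ratio can look healthy when no photosynthetic electron transport is measurable, because it never tests sustained work under light. In each case the convenient number is blind to the difference between a good preparation and a bad one.

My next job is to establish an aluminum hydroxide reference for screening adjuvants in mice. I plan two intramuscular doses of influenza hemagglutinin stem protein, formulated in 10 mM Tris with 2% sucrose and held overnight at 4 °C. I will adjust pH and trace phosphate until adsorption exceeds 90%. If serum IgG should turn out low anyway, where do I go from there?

I would have tuned an intermediate reading, and those can reach their ceiling while the end result still lags. Adsorption sits where the three markers and the algal ratio sit, and IgG is my EN1 or electron transport. Trusting it, I would conclude that alum had done its best, and pass mediocre adjuvants as improvements.

The stem cells suggest looking for a variable that moves the outcome without moving the marker. There it is exposure time, but that gives me no reason to adsorb for longer. For this antigen the known candidate is salt: low-salt alum immunizes poorly, and salted alum does much better with similar binding. Support is limited to one mouse strain, and the suggested role of aggregation is unconfirmed.

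So I should try 5 mM Tris, 2% sucrose, pH 8, with a final 140 mM NaCl, preferably from the outset. PBS is worth including even at 70–80% adsorption. After confirming epitopes, I will fix the aluminum dose and holding time, test three tenfold-spaced antigen doses, and adopt whichever buffer gives the best antibody response.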